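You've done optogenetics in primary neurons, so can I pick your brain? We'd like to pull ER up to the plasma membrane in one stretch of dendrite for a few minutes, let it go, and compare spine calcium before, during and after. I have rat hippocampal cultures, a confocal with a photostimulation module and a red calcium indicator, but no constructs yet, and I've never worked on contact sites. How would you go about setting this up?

I haven't done bench work myself, but I'd use iLID, whose contacts disperse over minutes in the dark. Put iLID on the plasma membrane, using a transmembrane anchor to limit spread, and micromolar-affinity SspB on the ER with a far-red HaloTag label. Start with a short tether, since long rigid spacers make release slower and less complete, but check whether it excludes STIM1 or Kv2.1, which could alter calcium signals. LiMETER is a single-construct alternative if co-expression proves awkward.

Transfect sparsely around DIV 12 to 14 and image two or three days later, protected from blue light. Record five minutes of baseline, scan a 10 to 20 µm stretch with weak 488 nm light every five seconds for three minutes, then allow 20 to 30 minutes of recovery. First confirm that ER puncta form locally and return to baseline.

Compare with an unlit branch and illuminated cells lacking SspB, because blue light can brighten jRGECO1a and related indicators independently of calcium.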